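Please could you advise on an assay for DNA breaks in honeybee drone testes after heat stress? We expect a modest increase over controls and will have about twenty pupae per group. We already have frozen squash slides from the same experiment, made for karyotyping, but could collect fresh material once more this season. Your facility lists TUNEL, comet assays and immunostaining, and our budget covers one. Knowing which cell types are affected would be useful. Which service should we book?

I would book the comet assay and use your remaining collection for fresh material. It is the best suited of the three to detecting a modest increase, because it gives a graded measure of breakage in each nucleus. Ask for the alkaline version, which detects both single and double strand breaks. Maturing sperm can give high alkaline background and need a reducing agent during lysis, so the neutral version may be better for late pupae.

Keep the frozen squashes for karyotyping. Assuming they were made with acetic acid, the preparation itself can damage DNA and impair antibody staining, which could obscure a small difference.

Before collecting, ask for a pilot on a few spare pupae, including cells treated with about 100 µM hydrogen peroxide for ten minutes on ice as an alkaline positive control. For the main run, match pupae by age or eye colour and balance colonies between groups. Dissect at a fixed time, ideally within an hour of the heat ending, since many breaks are repaired quickly. Tease the testes apart gently in cold PBS with EDTA under dim light, and include both groups in every electrophoresis run.

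Have percentage tail DNA scored blind in about 100 nuclei per pupa across two gels. Treat each pupa as one replicate, allowing for colony and run. Twenty per group gives you about 80% power to detect a difference of 0.9 standard deviations.

The drawback is that comets lose most information on cell type, although drone germ cells develop fairly synchronously, so pupal age is a useful guide. If cell identity is essential, choose immunostaining for phosphorylated H2Av/H2AX instead, provided the antibody is validated in bees. TUNEL is preferable only if your main interest is cell death.

When you dissect, fix one testis from each pupa in 4% formaldehyde overnight and embed it in paraffin. You can then identify the affected cells in the same animals when funds allow.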